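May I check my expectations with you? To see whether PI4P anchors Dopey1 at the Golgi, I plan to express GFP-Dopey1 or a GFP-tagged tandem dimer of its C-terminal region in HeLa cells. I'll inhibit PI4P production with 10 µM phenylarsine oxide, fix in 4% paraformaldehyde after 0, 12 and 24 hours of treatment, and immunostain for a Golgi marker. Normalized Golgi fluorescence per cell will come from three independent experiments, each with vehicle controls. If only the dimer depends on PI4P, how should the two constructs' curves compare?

I don't expect interpretable curves from that schedule, because 10 µM phenylarsine oxide will kill or detach most HeLa cells by 12 hours. Both constructs will probably appear to lose their Golgi signal, regardless of what anchors them.

The trouble is that this arsenical binds closely spaced thiols in many proteins, including tyrosine phosphatases and the lipoamide-dependent enzymes of mitochondrial metabolism. It depletes Golgi PI4P within minutes, and that brief window is what makes it usable. After half a day, any cells still attached are likely to be rounded, with disrupted Golgi membranes. Neither vehicle controls nor normalization to a Golgi marker can correct for that.

I'd fix at about 0, 5, 10, 20 and 30 minutes instead, with a PI4P reporter such as P4M in parallel. If only the dimer depends on PI4P, its curve should then fall along with the reporter, while full-length Dopey1 stays close to its vehicle control.

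Could the drug also strip Mon2 from the membrane? Over hours, that would be just part of the general collapse. In the short experiment, it would tend to displace full-length Dopey1, so retention of that construct would itself argue against the problem. If both fall, stain for Mon2 and try a more selective approach, such as acute recruitment of the Sac1 phosphatase to the Golgi. The first thing to change is the time course, from hours to minutes.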